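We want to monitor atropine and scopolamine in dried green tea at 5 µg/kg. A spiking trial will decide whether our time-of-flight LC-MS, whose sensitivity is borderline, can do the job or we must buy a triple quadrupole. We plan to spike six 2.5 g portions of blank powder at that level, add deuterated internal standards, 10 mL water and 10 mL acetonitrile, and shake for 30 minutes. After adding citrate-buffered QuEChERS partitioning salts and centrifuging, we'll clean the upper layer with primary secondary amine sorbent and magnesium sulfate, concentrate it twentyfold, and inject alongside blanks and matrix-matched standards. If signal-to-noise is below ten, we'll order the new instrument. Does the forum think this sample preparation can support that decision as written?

The purchase rests on signal-to-noise, which depends on how much alkaloid reaches the source and how well it ionises. Each portion contains 12.5 ng of each compound, giving 1.25 ng/mL in the acetonitrile and 25 ng/mL after concentration if recovery is complete. On a borderline instrument, losing even half could decide the outcome. The deuterated standards would correct the calculated concentration, but cannot restore lost signal.

Thirty minutes of shaking in aqueous acetonitrile should dissolve a fresh spike, and primary secondary amine mainly retains acids and polyphenols, so neither step is an obvious source of heavy loss. The partition is more troubling. Citrate salts hold the mixture at about pH 5 to 5.5, whereas the pKa is near 10 for atropine and a little below 8 for scopolamine. Both will be more than 99% protonated when the layers separate. Wet acetonitrile carries some cations, so recovery need not collapse, but a substantial share could remain in the discarded water. Any rise in pH during clean-up comes too late to retrieve it. An instrument capable of a signal-to-noise of 18 would, at 40% recovery, give about seven and be rejected.

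The matrix-matched standards could expose this loss if spiked after extraction, but the decision rule makes no use of that comparison. Suppression could also weaken the peaks, since the final extract represents about 5 g of tea per millilitre, and matrix matching would reproduce that suppression without revealing it. The blanks guard against an interference producing a false pass, but do nothing about a false failure.

Partitioning at about pH 10 would leave nearly all the scopolamine and much of the atropine uncharged, favouring the organic layer. Both are esters that hydrolyse on prolonged exposure to base, so the pH should be raised after the shake and the layers separated promptly.

As written, the preparation cannot support the purchase. Replace the citrate step with a brief alkaline partition, and compare absolute peak areas for portions spiked before extraction, extracts spiked afterwards and solvent standards, to separate loss from suppression. Order the triple quadrupole only if signal-to-noise remains below ten and neither effect is large enough for better preparation to close the gap.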